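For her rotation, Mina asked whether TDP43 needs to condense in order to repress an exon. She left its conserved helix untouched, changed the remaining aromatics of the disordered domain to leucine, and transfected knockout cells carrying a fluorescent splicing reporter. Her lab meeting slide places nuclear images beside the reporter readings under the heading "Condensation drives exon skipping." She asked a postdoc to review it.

Readings like these reflect every job the replaced residues performed. Mina's substitution removed two tryptophans that promote skipping from outside the helix, so preserving the helix was no safeguard. TDP43 still condenses without that pair, and her heading therefore doesn't follow. She should mutate one aromatic type at a time, stopping at the least change that abolishes condensation. Here that means serine in place of only the phenylalanines in the C-terminal disordered segments, which largely spares splicing. Rescue at matched expression, with droplets confirmed absent, would argue against her heading.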